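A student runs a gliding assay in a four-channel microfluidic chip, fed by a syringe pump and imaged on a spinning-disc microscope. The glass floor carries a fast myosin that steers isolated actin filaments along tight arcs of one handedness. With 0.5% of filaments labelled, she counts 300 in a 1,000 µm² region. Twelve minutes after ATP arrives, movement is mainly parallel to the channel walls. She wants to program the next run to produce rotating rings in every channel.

**Question 1. Should the pump deliver more actin to encourage collisions?**

No. Density equals labelled count divided by area and labelled fraction, so she already has 300 / (1,000 × 0.005) = 60 filaments/µm². Rings require filaments to curve out of flow-aligned streams, which crowding appears to stabilise even on an unsaturated surface. She should aim for about 15 filaments/µm², or 75 labelled filaments in that region.

**Question 2. What should the program do?**

It should introduce about 2.4 µM filamentous actin without ATP, pause for binding, and flush out free filaments. Once she has verified the count, it should deliver ATP and image for 15–20 minutes. She should score stationary, rotating rings after ten minutes. Simply extending the crowded run would probably yield only scattered, late rings.

**Question 3. Is that target certain to suit her chip?**

No. The evidence is narrow, and the lower limit has not been established. She can load her channels at roughly 10, 15, 20 and 30 filaments/µm² to check. Lasting streams call for less actin and a better flush, while independent circling calls for more actin.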